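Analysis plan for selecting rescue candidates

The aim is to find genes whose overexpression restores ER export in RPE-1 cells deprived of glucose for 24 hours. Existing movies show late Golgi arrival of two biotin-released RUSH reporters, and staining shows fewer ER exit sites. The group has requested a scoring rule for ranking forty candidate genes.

Ranking will wait until we establish that there is a general defect to rescue. Both reporters depend on biotin uptake and unhooking, so a top-scoring gene might merely improve release. Exit-site counts cannot settle this, because they can fall while transport recovers.

We will first compare fed, 2-hour and 24-hour cultures in three assays, starting with about 20 cells per condition and three independent experiments. The brief deprivation checks that each assay can detect slowing.

1. RUSH will be repeated with biotin in each condition's own medium.
2. An aggregated FKBP cargo will be released with 50 µM SLF ligand, also in matching medium.
3. Endogenous SNAP-tagged ERGIC-53 will provide a trigger-free proxy, the initial intensity slope of new peripheral puncta.

For released cargoes, baseline-to-peak normalized Golgi intensity will be fitted to 1 − exp(−kt). Each assay gets its own deprived-to-fed rate ratio and confidence interval.

If all three slow at 24 hours, genes will be ranked by the fraction of lost rate restored, with hits confirmed in every assay. If only RUSH slows, we will not screen for general rescue at that time point.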